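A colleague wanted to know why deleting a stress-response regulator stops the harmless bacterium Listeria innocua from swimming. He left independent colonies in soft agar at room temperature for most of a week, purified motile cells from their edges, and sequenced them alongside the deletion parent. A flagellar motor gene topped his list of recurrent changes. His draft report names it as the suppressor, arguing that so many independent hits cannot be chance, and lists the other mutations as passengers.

The recurrence supports selection on the motor gene, but it does not show what was being selected. Soft agar rewards faster spreading as well as relief of the defect, and one clone can acquire both kinds of change within days. Comparison with the parent cannot separate them.

He should take independent wild-type colonies through the same incubation and edge purification, then sequence at least two isolates and their unselected parent. If the motor gene acquires mutations there too, at any position, it is probably an assay adaptation. If it does not, he should check that gene in more isolates, since n controls miss a gene mutated in a fraction f of lineages with probability (1 − f)^n.

He should also regroup his supposed passengers by pathway, including any large deletions. If the stress response is overactive, mutant-specific lesions in its various activators would be strong candidates.

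Support for this pattern is still sparse, and the motor changes might contribute. The report should name only candidates until he has measured flagellin and rebuilt both kinds of change, alone and together, in the unselected mutant.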